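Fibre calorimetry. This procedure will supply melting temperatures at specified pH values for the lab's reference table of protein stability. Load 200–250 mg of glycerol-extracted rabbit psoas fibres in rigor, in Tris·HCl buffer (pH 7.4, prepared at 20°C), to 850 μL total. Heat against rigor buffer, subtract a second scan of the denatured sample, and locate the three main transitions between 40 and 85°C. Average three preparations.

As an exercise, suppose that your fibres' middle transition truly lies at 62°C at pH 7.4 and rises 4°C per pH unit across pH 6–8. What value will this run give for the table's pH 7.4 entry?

Let's first ask what pH the fibres experience when they melt. Tris loses roughly 0.025 pH units per degree over this range, so 40 degrees of warming takes us from 7.4 to about 6.4. Proton exchange is effectively instantaneous, so the scan cannot outrun it.

Could the fibres hold the pH steady? We have roughly 40 mg of protein, carrying perhaps 6 μmol of histidine, against about 15–40 μmol of Tris if we assume 20–50 mM. That is appreciable buffering, but histidine's pKa also falls, by roughly 0.02 per degree, so it only slightly softens the drift.

Now we let the rising temperature meet the falling melting point. We write T = 62 − 4 × 0.025 × (T − 20), which gives about 58°C at a pH near 6.4–6.5. Neither the reference cell nor the second scan corrects this, because the protein really does melt earlier. All three preparations will share the shift.

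We would therefore enter about 58°C, roughly 4°C too low for pH 7.4. We should either label that value with the pH at melting, or repeat in a less temperature-sensitive buffer such as phosphate, checked to be pH 7.4 near 62°C.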